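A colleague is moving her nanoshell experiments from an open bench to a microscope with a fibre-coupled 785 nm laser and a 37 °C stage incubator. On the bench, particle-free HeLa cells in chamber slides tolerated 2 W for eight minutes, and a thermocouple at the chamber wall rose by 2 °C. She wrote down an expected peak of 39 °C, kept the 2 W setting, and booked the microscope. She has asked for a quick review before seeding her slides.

The thermocouple sat at the wall, so it never measured the illuminated cells. They may run considerably hotter than the surrounding medium. On the bench they had about 20 °C to spare before reaching the damaging range of 41–45 °C, but in the stage incubator they will have only 4–8 °C. A thermal dose calculated for 39 °C can therefore look negligible while cells are being harmed.

She should expect 2 W to damage her controls, since tolerable power can drop roughly three- to fivefold with the warmer start. That estimate rests on limited evidence from other equipment, and its cause is unconfirmed, so her first booking should go to finding her own limit.

1. Equilibrate particle-free cells at 37 °C on the microscope, using the final slide, volume and spot size.
2. Expose separate chambers for eight minutes to 0, 0.2, 0.3, 0.4, 0.6, 0.8 and 1 W. Beginning at a tenth of the old power matters most, because even a third could be too high.
3. After 24 hours, measure metabolic signal, subtract the blank, and divide by the blank-corrected signal of unlit chambers kept equally long on the stage.
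4. Count cells and apply a death stain. Staining alone can miss cells that have disappeared.
5. Select a power below the first decline that retains at least 90% viability across three experiments. If she adds cell lines, she should test each and follow the most sensitive.
6. Establish a nontoxic nanoshell concentration without light, load the cells, and wash off unbound particles.
7. Compare untreated, laser-only, nanoshell-only and combined chambers. Only the last should lose viability.

She should report the starting temperature and the irradiance, which is power divided by beam area. The reduced setting may still kill loaded cells well, because they too begin closer to damaging temperatures.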